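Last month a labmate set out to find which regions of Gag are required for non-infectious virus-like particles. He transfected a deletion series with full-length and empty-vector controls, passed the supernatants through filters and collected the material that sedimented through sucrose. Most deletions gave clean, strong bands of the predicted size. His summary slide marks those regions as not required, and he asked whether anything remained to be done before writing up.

Most people would first repeat the blots and add a protease protection test. Neither would secure his conclusion. Assembly-defective Gag can pellet abundantly, probably in shed vesicles, and those vesicles could appear in every repeat and shield Gag from protease. A myristoylation control has the same weakness.

He has to look for particles by electron microscopy, particularly in the mutants he considers normal. He should fix producer cells about two days after transfection, cut thin sections, and examine the plasma membrane, cytoplasm and space between cells across separate transfections. Full-length Gag should produce dense, round shells of about 100 nm. A region earns the label "not required" when its deletion also produces round buds and free particles. Wide, dense membrane patches alone call for imaging the pellet. If that also lacks shells, the label reverses for these conditions, though the cause might be misfolding.

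Such reversals are thinly documented, and all his labels may survive. Until he has images, however, the slide should be headed "Release of pelletable Gag."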